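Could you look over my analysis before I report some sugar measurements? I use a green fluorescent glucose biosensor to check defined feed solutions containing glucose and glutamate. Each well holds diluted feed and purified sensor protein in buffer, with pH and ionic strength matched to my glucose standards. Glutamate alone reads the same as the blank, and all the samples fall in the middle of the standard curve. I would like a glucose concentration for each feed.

Use your existing curve. In living cells that must convert a precursor into the sensed metabolite, a second substrate can amplify the response despite giving no signal alone, because it can alter uptake, enzyme regulation or physiology. Your wells contain purified protein binding glucose directly, so those routes are absent.

Subtract the blank from standards and samples, fit the binding curve, and interpolate each sample. Then multiply by the dilution factor and report the mean and spread of your replicates.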